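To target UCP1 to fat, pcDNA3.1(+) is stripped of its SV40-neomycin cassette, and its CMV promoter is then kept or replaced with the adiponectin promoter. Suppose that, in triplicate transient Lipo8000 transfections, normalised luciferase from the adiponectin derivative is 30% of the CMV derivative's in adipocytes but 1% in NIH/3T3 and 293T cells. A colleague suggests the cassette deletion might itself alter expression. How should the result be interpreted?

Removing the SV40-neomycin cassette could plausibly change expression. It shortens the plasmid, removes an enhancer and a competing transcription unit, and eliminates the SV40 origin that permits replication in 293T cells, which carry large T antigen. However, both constructs have the same deletion, so any general effect cancels in their ratio. To explain the result, the deletion would have to favour one promoter over the other about thirtyfold, and do so only in certain cells. That is unlikely, particularly as NIH/3T3 cells lack T antigen yet give the same ratio as 293T. An intact pcDNA3.1(+) comparison would measure the deletion's effect, but it is unnecessary for comparing these promoters.

A more relevant limitation is that CMV activity varies between cell types. Weaker CMV activity in adipocytes would raise the adiponectin percentage without any increase in adiponectin promoter output. It would need to be about thirtyfold weaker than in both other lines to account for everything. Some contribution is plausible, and the separate normalised values are worth inspecting, but the adiponectin promoter's dependence on the adipocyte factors PPARγ and C/EBPα makes real selectivity much the likelier explanation.

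The result should be read as adipocyte-selective expression from the adiponectin promoter. In this shared backbone, it delivers about a third of CMV output in adipocytes and about a hundredth in the other two lines, a roughly thirtyfold preference relative to CMV. The deletion does not undermine that conclusion, and the construct is a reasonable one to take forward for UCP1 expression.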